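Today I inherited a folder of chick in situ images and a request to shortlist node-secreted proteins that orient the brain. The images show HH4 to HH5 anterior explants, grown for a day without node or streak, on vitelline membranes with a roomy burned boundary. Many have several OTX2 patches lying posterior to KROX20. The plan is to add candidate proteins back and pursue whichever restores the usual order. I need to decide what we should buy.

Pictures like these can arise without any change in polarity. Cutting out the midline frees the left and right neural plate to fold independently. Given space, they grow ahead, crash together and are driven back into the slot, turning the brain around and fragmenting OTX2. My screen could end up rewarding any protein that merely slows tissue movement.

Before buying anything, I must see whether a defect survives a mechanically sound culture. I'll clean off yolk and saline, bring the two sides into contact with an eyelash knife, and fence the full perimeter with nearby membrane burns at about 250°C. After verifying contact and logging orientation, I'll allow 24 hours. Stage-matched explants retaining the node and tightly fenced intact embryos will run alongside, all co-stained for CHORDIN.

Only example movies and stains back this approach, so I'll tune the burn spacing and film cultures myself. If healed, CHORDIN-negative explants put OTX2 in front, there is no reversal to rescue. That would show the node is dispensable for coarse order after excision, while leaving any earlier role open.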